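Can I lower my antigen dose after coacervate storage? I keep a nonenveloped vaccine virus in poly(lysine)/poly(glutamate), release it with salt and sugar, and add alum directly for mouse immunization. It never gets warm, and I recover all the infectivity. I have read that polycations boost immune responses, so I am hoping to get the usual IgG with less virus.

Don't cut the dose. Expect less IgG than free virus gives. The leftover polypeptides are more likely to hinder than help, perhaps by shielding epitopes or taking up alum, and infectivity can miss both. Evidence is sparse, so run a pilot at equal antigen and alum doses: virus in buffer, in release solution, in release solution plus polypeptides, and recovered from coacervate, with a polypeptide-only control. Call the response preserved only if the recovered/free ratio of geometric mean titers has a lower confidence bound above your predetermined margin.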